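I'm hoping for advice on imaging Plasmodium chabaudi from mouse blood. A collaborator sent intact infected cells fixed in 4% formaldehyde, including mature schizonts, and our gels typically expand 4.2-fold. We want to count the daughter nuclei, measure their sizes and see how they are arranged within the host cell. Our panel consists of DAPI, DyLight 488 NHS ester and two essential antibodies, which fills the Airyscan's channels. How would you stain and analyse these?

Make up your NHS ester in PBS containing 3% BSA, and pilot it beside plain PBS on pieces of one gel. In P. falciparum, BSA makes this dye outline the red cell, parasite and nuclear membranes. Omitting it seems sensible because albumin carries competing amines, but you then see mainly protein-dense structures such as rhoptries. The evidence is limited to one dye in that species, so your pilot decides whether it transfers.

1. Anchor, embed, denature and expand normally, and measure the expansion factor.
2. Return the gel to PBS and block for 30 minutes in 3% BSA. Apply your primaries and wash.
3. Combine secondaries, DAPI and 10 µg/mL ester in 3% BSA/PBS. Use plain PBS for the comparison piece. This is the decisive step, as the earlier block cannot substitute for BSA alongside the dye.
4. Rock gently in darkness for 2.5 hours at room temperature.
5. Give three 10-minute washes in PBS with Tween-20, then re-expand in water.
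6. Acquire stacks at 0.2–0.3 µm spacing, labelling each with its diluent.
7. Look through individual slices for a host outline, parasite borders and a ring around every nucleus. Choose by edge contrast, since a brighter image may have poorer boundaries.
8. If the rings are present, calculate DAPI minus NHS to sharpen the gaps between nuclei. Generate surfaces with an automatic threshold, and review them for fused nuclei, fragments and eroded interiors.
9. Report expanded volumes, or divide by your measured factor cubed, which is about 74 for 4.2-fold expansion.

Those sizes will still describe DNA staining. The outlines arise by an unknown mechanism, so avoid describing them as lipid-specific, and validate any automated whole-cell segmentation separately. Should you also want rhoptries, keep a separate piece for staining in plain PBS.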